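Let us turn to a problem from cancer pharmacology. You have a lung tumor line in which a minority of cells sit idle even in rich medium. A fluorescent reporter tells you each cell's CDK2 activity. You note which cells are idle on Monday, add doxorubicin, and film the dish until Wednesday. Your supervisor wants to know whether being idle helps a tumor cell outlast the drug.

Keep measuring CDK2 after the drug goes in, and classify each lineage by its entire history. You want three survival curves: one for cells idle on Monday, one for cyclers that subsequently lose activity or produce inactive daughters, and one for those active to the end.

Why is Monday's label insufficient? The drug can create quiescent cells. Suppose nine in ten cyclers convert and gain the same protection as the idle cells. Pool them with the remaining cyclers, and only a tenth of the survival advantage stays visible. You could dismiss quiescence precisely because so many cells took refuge in it.

Be careful, though, because a cell that dies early never gets to convert. Check your curves by classifying the living cells once most switching is over and counting deaths from there.

Finally, take the refuge away. Knock out p21, verify that quiescence disappears, and ask whether survival falls more under drug than under vehicle. That supports causation without proving it. The evidence comes from nontransformed cells, so establish how often your tumor line converts.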